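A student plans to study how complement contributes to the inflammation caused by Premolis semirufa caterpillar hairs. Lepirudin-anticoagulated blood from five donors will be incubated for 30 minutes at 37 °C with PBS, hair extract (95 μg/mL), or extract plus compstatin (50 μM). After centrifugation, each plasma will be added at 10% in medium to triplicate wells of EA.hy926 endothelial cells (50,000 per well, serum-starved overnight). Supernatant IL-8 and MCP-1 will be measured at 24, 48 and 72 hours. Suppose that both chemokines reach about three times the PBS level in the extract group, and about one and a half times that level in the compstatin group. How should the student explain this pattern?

Let's follow what an endothelial cell receives. After a night without serum, it meets plasma containing complement fragments, whatever the blood cells released in 30 minutes, and leftover extract at roughly 10 to 17 μg/mL. It then sits in that mixture for up to three days.

Could the extract stimulate it directly? It could, but both extract groups carry the same amount. To explain the gap between them, compstatin would have to block that direct action or suppress the cells itself, and neither is likely for a selective C3-binding peptide. Carryover could, however, explain the residual response.

We should also remember that compstatin falls to roughly 5 to 9 μM in the well, where complement activation may continue. Its target, C3, is diluted equally, so it stays in excess. Any escape over time would shrink the difference we see.

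We can therefore read the pattern as a largely complement-dependent response. The excess over PBS falls from 2 to 0.5, so roughly three quarters depends on C3 activation, through complement products or the blood-cell mediators they release. The remainder could reflect direct extract action, other pathways or incomplete inhibition. Adding extract to PBS-control plasma at plating would help the student explore that remainder.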